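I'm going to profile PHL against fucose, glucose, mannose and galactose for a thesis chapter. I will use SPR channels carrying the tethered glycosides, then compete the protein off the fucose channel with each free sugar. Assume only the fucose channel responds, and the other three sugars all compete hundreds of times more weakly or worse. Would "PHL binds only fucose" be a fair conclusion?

No. PHL binds free galactose and fucose about equally well, with Kd values near 1 mM. Galactose sits in different pockets, so it scarcely disturbs binding to your fucose channel. Those pockets enclose its anomeric oxygen, which rules out galactose attached to a chip at that position. Nor can you treat the three poor competitors alike, since glucose binds in the low millimolar range while mannose is truly weak.

Measure all four by isothermal titration calorimetry, with fucose serving as the positive control. Start at 25°C with 50 µM PHL in the cell and 20–50 mM sugar in the syringe, in matched buffer, and inject 2 µL twenty times. Subtract each sugar's heat of dilution. Tune the concentrations so that the run finishes severalfold beyond Kd.

When a curve is too shallow to give the number of sites, fix that number at several reasonable values and confirm that Kd hardly moves. Rerun anything flat at a different temperature.

Build the chapter's specificity table from these solution affinities, and present the competition results as blocking of the fucose sites.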